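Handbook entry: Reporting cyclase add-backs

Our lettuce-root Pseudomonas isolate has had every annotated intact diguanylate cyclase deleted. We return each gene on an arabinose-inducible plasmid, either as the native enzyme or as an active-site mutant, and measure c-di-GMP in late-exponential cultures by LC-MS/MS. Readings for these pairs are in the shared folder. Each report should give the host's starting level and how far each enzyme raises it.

1. Grow the deletion strain with empty vector, and take the baseline from it. A dead cyclase cannot substitute, because expressing one can push a near-wild-type pool below detection.

2. Alongside it, run both add-backs and wild type with empty vector. Match arabinose, antibiotic and growth phase, since each can shift the reading.

3. Report active minus empty vector as the rise, and mutant minus empty vector as the dead protein's effect. Active minus mutant tests dependence on catalysis but can exaggerate the rise.

4. Record nondetects with their detection limit, because they are upper bounds.

5. If a pool remains, inspect cyclase pseudogenes. A catalytic domain surviving beyond a premature stop may be translated by restart or readthrough.

6. Express candidates against empty-vector and domain-deleted controls. Delete positives from the host and compare with the immediate parent, since overexpression shows only capability.

Evidence for suppression and pseudogene activity is limited, and labs' results differ. Check both in our isolate, confirming with a riboswitch reporter across times and conditions.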